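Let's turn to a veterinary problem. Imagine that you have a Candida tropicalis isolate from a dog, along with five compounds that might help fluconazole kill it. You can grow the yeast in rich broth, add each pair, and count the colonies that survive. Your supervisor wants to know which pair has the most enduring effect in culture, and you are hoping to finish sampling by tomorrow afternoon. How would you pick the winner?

Tomorrow's winner could be a flask full of yeast two days later. You would have measured how quickly the cells die and reported it as how long they stay down.

We know this happens in Candida albicans. Give it fluconazole with either cyclosporin A or brefeldin A, and the killing at 24 hours is similar. Come back at 72 hours, and the cyclosporin cultures are proliferating while the brefeldin cultures are still suppressed. Yours is a different species, but late samples cost only a few more plates, so take them.

Start replicates at around a hundred thousand CFU per millilitre, with untreated and single-drug controls. Sample immediately and then daily for three days, even when the broth looks empty. Wash the cells and plate them without drug, undiluted and through a broad dilution series.

Now subtract the log of the final count from the log of the starting count. That is your net kill, and three logs is conventionally fungicidal. Show your supervisor the first-day figures separately, and nominate the pair that leaves the fewest viable cells at 72 hours.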